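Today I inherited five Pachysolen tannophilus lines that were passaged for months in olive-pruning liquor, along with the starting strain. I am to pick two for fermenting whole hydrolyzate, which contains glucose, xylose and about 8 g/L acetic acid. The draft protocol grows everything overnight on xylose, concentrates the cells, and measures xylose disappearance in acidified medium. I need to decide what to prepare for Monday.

Above all, I need two precultures of every strain, one on 50 g/L glucose and one on 50 g/L xylose, otherwise identical. In hydrolyzate these cells will eat glucose first, then have to start xylose metabolism under acid stress. If passaging improved that step, the draft would hide the gain and I could discard my best line. Their history in xylose-rich liquor doesn't settle which ability changed.

I'll harvest at the same growth stage with sugar left over, since running out of glucose can lift repression. After a sugar-free wash, I'll pitch at OD 45 into 60 g/L xylose with 0, 5, 10 and 15 g/L acetic acid, matching pH and aeration.

My rate will be xylose concentration lost / (hours × mean biomass concentration), timed from pitching so that lag counts, to a common endpoint before any flask empties of sugar. I'll rank each preculture separately against the starting strain, favor the glucose-grown order if they conflict, and confirm in hydrolyzate.

The evidence for reversals is slim and comes from another yeast, so my paired flasks must show whether Pachysolen behaves this way.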